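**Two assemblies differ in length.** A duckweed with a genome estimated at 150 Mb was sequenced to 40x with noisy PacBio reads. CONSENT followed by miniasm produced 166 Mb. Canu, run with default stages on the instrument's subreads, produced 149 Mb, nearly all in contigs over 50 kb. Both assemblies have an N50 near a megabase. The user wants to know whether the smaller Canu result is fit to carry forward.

Most people would first compare each total with the independent genome size estimate, and that is the right approach here. Canu's total is about 99% of the estimate, and almost all of it lies in long contigs. Miniasm is about a tenth over, so its extra length does not by itself indicate anything missing from Canu.

A shorter Canu assembly is a warning when CONSENT-corrected reads were supplied with Canu's own correction switched off. That combination can yield thousands of small contigs and a total far below the genome size. In this case, Canu received the instrument's subreads and ran every stage. CONSENT touched only the miniasm branch, so there is no reason to rerun Canu or loosen its filters.

Carry the Canu assembly forward to ordinary polishing. Map the reads back to look for misjoins, and assess base accuracy and gene completeness. Apply the same checks to the miniasm assembly if you are choosing between them, then annotate whichever holds up better.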